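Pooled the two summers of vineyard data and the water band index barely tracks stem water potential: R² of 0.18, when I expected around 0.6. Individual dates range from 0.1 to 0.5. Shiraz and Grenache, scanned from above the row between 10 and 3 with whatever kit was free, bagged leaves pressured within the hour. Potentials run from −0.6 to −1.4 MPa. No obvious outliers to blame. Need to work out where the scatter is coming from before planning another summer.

My best bet is that pooling has added offsets between instruments and dates to a relationship that is only modest anyway. The index mostly sees the amount of water in the canopy, and leaf water content changes little between −0.6 and −1.4 MPa, so 0.6 was probably optimistic.

I'll check these suspects in order:

- Mixed kit could shift the index as much as the stress does. Even within one model, different mirrors or gratings can offset a 970 nm index despite white referencing. I'll recover serial numbers from the file headers, check for changed optics between summers, and look for parallel lines by configuration. The fix is one unchanged unit, foreoptic and panel, or a correction to one scale from scanning 20 vines, wet to dry, with the units side by side at the same time.
- Canopy size and background vary between vines and dates. If the index tracks NDVI or pruning weight better than potential, I need a vigour covariate and a footprint entirely within the foliage.
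- The five-hour window lets both sun angle and potential drift, and an hour's lag matters most in the morning. If residuals trend with time, I'll refit using only midday pairs.
- Shiraz and Grenache differ in canopy form and often in stomatal behaviour, so they may need separate slopes.
- Some dates probably span too little stress. If the low R² dates have narrow ranges but similar RMSE, they aren't really noisier.

The quickest test is to centre both variables within date, instrument and variety, then refit. A clear improvement implicates offsets between groups, while little change points to vine-level scatter. Then I'll fit a mixed model with instrument, variety, NDVI and time, plus date as a random effect. Where kit and date coincide, only the side-by-side scan can separate them.

Next summer I'll tag about 15 vines per variety across irrigation levels, aiming for −0.4 to −1.6 MPa. I'll scan within an hour of solar noon, bag leaves at least 30 minutes ahead, and have one operator pressure them within 10 minutes of scanning. If the first three dates still look poor, I'll switch to thermal imaging calibrated against the pressure chamber and keep reflectance for mapping vigour.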